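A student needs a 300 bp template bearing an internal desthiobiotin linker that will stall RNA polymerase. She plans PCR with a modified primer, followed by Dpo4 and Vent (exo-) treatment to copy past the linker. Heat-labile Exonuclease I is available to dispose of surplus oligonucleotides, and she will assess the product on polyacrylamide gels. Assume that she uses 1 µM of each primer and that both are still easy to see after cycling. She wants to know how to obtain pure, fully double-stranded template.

Question 1. Most people would first try cooling the bypass reaction to 37 °C and adding the nuclease. Why is that a poor choice here?

Answer. With excess primers and dNTPs in a Dpo4 and Vent (exo-) reaction, direct addition can yield primer dimers. This is known from bench practice and does not rest on a controlled comparison. Exonuclease I is specific for single strands, so it cannot clear the duplex dimers afterwards. The probable cause is that Dpo4 keeps working at 37 °C, where brief matches between primers hold together better.

Question 2. What should she do, from PCR to finished template?

Answer. Having checked the PCR for primers by PAGE, she column-purifies it and runs bypass for 1 h at 55 °C. The crucial step follows immediately: another silica column removes both polymerases and the dNTPs, so that the remaining primers cannot be extended. She returns the DNA to an exonuclease-compatible buffer containing magnesium, adds 0.5 µl of heat-labile Exonuclease I per 100 µl, and incubates for 4 min at 37 °C. She keeps the sample on ice while the block heats to 80 °C and then inactivates for 1 min. Finally, she column-purifies, elutes in 50 µl of 10 mM Tris-HCl, pH 8.0, and inspects the template by native and denaturing PAGE.

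Question 3. The additional column probably costs some DNA. Can she avoid it?

Answer. Direct addition gives usable templates when PCR has depleted the primers to undetectable levels, typically with 0.25 µM of each for 30 cycles. Her primers are plainly visible. Using extra exonuclease, standard dNTPs or only one polymerase is untested as a way to prevent dimers. For this batch she should accept the loss and column-purify between bypass and digestion.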